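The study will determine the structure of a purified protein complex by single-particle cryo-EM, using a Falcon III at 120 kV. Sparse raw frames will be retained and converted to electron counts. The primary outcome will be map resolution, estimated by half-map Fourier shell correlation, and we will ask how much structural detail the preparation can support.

A map made with centroids throughout would understate the attainable detail, because at this voltage centroids lose high-resolution information from events of at least five pixels. We will therefore identify connected events in thresholded, gain-corrected frames and distribute each large event uniformly, at 1/N across its N pixels. Smaller events will retain sub-pixel centroids. The expected benefit is modest, at about 0.1 Å or less with alignments fixed, although complete processing can yield about 0.5 Å for mid-sized complexes. All stages, beginning with motion correction, will accordingly use these counts.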